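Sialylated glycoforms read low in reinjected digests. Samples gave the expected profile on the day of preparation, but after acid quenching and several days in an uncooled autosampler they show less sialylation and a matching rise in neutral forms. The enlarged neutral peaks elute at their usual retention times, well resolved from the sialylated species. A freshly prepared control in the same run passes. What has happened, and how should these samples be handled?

The sialic acids have hydrolysed in the vial. Their linkages are acid labile, and several days at room temperature and low pH converts sialylated glycopeptides into their neutral counterparts. The normal retention times show that this happened before the column, and the passing fresh control clears the instrument.

The loss is irreversible, so report the original results if their QC passed and discard the reinjection values. That includes the neutral percentages, which are now inflated. I wouldn't apply a correction, since the loss depends on each vial's pH and history. For repeats, use aliquots frozen at preparation or digest the retained protein again.

In future, quench with just enough formic acid to reach about pH 3, checking on a spare aliquot, and avoid storage in TFA. If you need strong acid to cleave a detergent, keep that step short and consistent, then desalt promptly. Hold the autosampler at 4 to 8 °C and aim to inject within 24 to 48 hours. Freeze a reserve aliquot at −80 °C straight away, and avoid heat when drying acidic samples.

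If the autosampler can't be cooled, thaw and load small batches, or freeze the digests unquenched and acidify just before injection. To set your own holding limit, inject one pooled digest at 0, 8, 24 and 48 hours and see when sialylation drifts beyond normal assay variation.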